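Several tests are little better than one if a single fault can deceive them all. When a fragile drug is milled with a carrier, its melting peak may vanish, its diffraction weaken and its infrared spectrum shift. All three suggest successful encapsulation, yet much of the drug may have been lost, probably to heat and shear. Finding out takes a different measurement, an assay of intact drug.

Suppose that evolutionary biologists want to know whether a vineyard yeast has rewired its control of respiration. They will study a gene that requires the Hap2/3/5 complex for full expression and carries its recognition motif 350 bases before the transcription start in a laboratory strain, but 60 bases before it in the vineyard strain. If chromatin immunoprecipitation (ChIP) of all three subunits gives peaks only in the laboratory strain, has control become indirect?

The three subunit maps, like the three powder tests, have a collective blind spot. Each requires protein to be chemically linked to DNA and retrieved by antibody, so failed retrieval looks just like absence. For this complex, about a third of occupied sites are missed, often close to the transcription start, possibly because the machinery assembled there interferes. The vineyard motif sits in that region, and a change in visibility could be published as evolutionary rewiring.

The gene should remain a candidate direct target in both strains. Another ChIP dataset might reveal the peak, but another blank would not exclude binding. The independent measurement here is ultraviolet footprinting, which needs neither crosslinker nor antibody. Compare damage around the motif in irradiated cells and naked DNA, check that any footprint disappears when HAP2 is deleted, and mutate the vineyard motif to see whether expression falls.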